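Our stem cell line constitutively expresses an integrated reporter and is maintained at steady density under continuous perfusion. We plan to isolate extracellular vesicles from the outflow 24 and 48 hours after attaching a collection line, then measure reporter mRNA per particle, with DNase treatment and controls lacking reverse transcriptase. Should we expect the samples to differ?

Most people would worry about reporter DNA posing as RNA, but your digestion and controls cover that. The widely spaced samples also catch the eye, since a passing response can fade unseen. Bacterial communities in fish-tank water can look normal soon after antibiotics stop, possibly because water exchange flushes the evidence away. Likewise, after plasmid nanoelectroporation, vesicle mRNA can peak around 8 hours and fall while expression and secretion remain high.

Such a burst needs an event to start it, and your cells experience none. They receive no pulse, inducer or sudden medium change, so hour zero is merely when you begin saving the outflow. Expect similar copies per particle, within culture and assay variation, and sample at 24 and 48 hours as planned.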